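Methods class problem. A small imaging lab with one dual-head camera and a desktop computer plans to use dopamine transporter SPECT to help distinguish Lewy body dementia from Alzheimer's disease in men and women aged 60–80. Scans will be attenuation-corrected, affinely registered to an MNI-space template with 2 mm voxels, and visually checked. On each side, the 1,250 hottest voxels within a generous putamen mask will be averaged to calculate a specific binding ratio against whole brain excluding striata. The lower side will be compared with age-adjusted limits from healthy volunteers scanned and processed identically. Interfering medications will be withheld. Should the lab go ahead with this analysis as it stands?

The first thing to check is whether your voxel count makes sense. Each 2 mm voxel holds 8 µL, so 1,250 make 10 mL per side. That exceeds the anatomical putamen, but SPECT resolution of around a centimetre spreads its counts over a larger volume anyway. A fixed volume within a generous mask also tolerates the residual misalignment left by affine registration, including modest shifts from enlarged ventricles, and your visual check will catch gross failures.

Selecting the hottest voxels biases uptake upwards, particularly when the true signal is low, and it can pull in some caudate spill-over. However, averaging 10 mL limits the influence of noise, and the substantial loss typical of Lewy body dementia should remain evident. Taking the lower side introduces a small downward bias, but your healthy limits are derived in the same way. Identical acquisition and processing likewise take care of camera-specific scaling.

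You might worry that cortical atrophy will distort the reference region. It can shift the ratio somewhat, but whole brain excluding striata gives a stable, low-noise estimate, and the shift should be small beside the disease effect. Your patients will also differ in head size, so does 10 mL of template cover the same share of everyone's putamen? An affine fit enlarges every structure by the same factor, which equalises putamina only if they are proportional to the head. Your description can't settle that, but there is experimental evidence, so far limited, that striatal volume grows only as roughly the 0.4 power of intracranial volume. A small-headed patient then ends up with an oversized striatum, your 1,250 voxels sample its hotter core, and the ratio reads high. Large heads read low. Identically processed volunteers don't cure this, because age-adjusted limits still pool all head sizes. The risk is missing early loss in people with small heads.

I would change the analysis before going ahead. Take the determinant of each native-to-template transform, in millimetres, and average 1,250 times that determinant to the power 0.6 voxels per side. Then rederive your limits the same way. To see the effect on your own camera, plot the volunteers' ratios against the determinant before and after. Expect a positive slope that weakens, though it may not vanish.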